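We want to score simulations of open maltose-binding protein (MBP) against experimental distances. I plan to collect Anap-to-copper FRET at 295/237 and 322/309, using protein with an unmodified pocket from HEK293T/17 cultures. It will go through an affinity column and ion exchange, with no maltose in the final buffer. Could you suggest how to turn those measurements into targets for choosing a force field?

First establish which state your targets describe. Even after that purification, this labeled protein can give closed distances and no maltose response, so you could reward a force field for the wrong conformation.

Measure quenching with and without saturating maltose, corrected against constructs missing the acceptor site. Sugar should shorten 295/237 by nearly 8 Å and lengthen 322/309 by nearly 4 Å. If so, use your sugar-free distances. If the protein stays closed, substitute W340A, confirm closure at 10 mM maltose, and score simulations of that mutant against its sugar-free distances.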